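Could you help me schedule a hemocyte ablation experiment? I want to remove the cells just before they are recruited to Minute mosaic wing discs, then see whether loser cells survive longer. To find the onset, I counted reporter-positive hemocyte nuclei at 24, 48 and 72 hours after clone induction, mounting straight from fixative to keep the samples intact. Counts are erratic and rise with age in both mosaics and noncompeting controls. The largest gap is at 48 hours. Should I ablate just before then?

Those counts cannot date the onset yet. Any disc collects loose hemocytes from the hemolymph, and direct mounting preserves that variable load, so your gap could be chance. Recruited cells appear to attach more firmly, and calibrated washing can bring them out.

1. Prepare Minute mosaics, age-matched controls and a known recruiting condition, such as Myc mosaics. Keep your nuclear reporter.
2. Fix at room temperature in 4% paraformaldehyde for 30 minutes.
3. Give 10-minute washes in PBS with 0.1% Tween-20 under gentle rotation, mounting a subset of every group after each of zero to five washes. Do not rely on soaking.
4. If you will also stain dying cells with an antibody, include discs taken through that whole procedure. Every wash and agitated incubation counts.
5. Graph counts against wash number. Select the point where controls carry consistently few cells and the positive control clearly retains more. Three or four washes is a likely answer. Controls should shed proportionally more, and you should neither avoid nor correct for this, because it is the evidence of recruitment.
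6. Repeat the time course on independent larvae with the protocol held constant. Record wash-resistant hemocytes per disc, along with wash number, duration and agitation.
7. Compare negative time points with your calibration. High, scattered controls point to insufficient washing. Nearly empty discs, positive control included, point to excessive washing, which could make you miss the onset.
8. Measure hemocyte nuclear areas, starting with your existing images. The arrival of a population with larger nuclei suggests flattening and does not depend on cells detaching.

Time the ablation to be complete before the earliest reproducible excess, allowing a margin because these counts do not capture all contacts in the living larva. Most support for this approach comes from Myc competition, and other labs report mixed outcomes, so make sure your Minute curves separate before committing to a schedule.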